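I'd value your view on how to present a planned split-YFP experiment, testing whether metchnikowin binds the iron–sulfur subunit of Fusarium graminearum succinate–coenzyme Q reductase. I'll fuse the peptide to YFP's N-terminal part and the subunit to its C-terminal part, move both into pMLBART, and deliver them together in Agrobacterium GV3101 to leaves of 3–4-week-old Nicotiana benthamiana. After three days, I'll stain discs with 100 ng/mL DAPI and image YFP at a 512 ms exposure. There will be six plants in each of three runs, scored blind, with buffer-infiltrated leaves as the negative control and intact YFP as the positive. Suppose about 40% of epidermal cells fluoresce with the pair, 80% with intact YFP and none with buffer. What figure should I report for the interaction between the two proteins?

Consider what the two fusions experience in a leaf cell. They are strongly expressed for up to three days and collide repeatedly. The YFP halves have their own affinity, and once they fold together they essentially stay together, so chance encounters accumulate as fluorescence. This background can readily light up 40% of cells. Buffer-infiltrated leaves contain neither half and cannot measure it, while intact YFP only shows that delivery and imaging work.

The subunit is also unlikely to be in its native state. It normally acquires iron–sulfur clusters and partners inside mitochondria. If it stays in the cytosol, it may be misfolded and sticky, and if it is imported, the peptide fusion probably cannot follow. Either favours nonspecific signal over native binding.

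I wouldn't report any figure for the interaction, whether 40% or a normalised 50%. You can say that 40% of cells showed YFP complementation, with specificity untested. Add pairings of scrambled peptide with the subunit, and of metchnikowin with an unrelated protein in the same compartment, confirming comparable expression. Measure intensity relative to a co-expressed reference fluorophore. A clear excess over those controls would support association, which you should confirm with an independent binding assay.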